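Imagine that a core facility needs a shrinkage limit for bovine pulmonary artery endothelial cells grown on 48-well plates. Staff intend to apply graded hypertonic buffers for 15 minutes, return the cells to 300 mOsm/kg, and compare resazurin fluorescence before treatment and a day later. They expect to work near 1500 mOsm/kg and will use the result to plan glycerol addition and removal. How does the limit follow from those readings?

The usual approach is to plot survival against calculated osmolality for one solute, which assumes that any other solute would give the same curve. In these adherent cells, however, 15 minutes in sucrose leaves fewer viable cells than NaCl at the same calculated value. Since labs obtain differing results, the facility should measure the size and direction of its own gap.

Write a well's final signal as F = I × G × S. Here I is its initial signal, G covers growth and routine handling, and S is the relative yield after exposure. Isotonic controls have S = 1, so their F/I gives G. It follows that S = (F/I)/G. This S includes every extra loss caused by the treatment, and it can stand for shrinkage alone only if the solute makes no difference.

To test that, prepare sucrose and NaCl in isotonic HEPES-buffered saline with calcium and magnesium, at 1500 mOsm/kg and one level above. For 1500, begin with roughly 375 g sucrose or 38 g NaCl per kilogram of buffer water, then match them with an osmometer rated for the range.

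Measure I in replicate wells and rinse away the resazurin. Give 15 minutes of sucrose, NaCl or isotonic buffer, then restore isotonic conditions. Wash uniformly and take images on either side of the washes, because S counts missing cells as dead. Measure F after 24 hours of culture.

Equal values of S justify one solute within that range, with osmolality still measured. If values differ and cells are missing, repeat with gentler exchanges. A remaining gap in either direction calls for both series, from 500 to 4000 mOsm/kg at intervals of 500.

At a limit L, the shrinkable part of the cell falls to 300/L of normal. A nominal 1500 gives 20%, which is workable for glycerol in these cells when toxicity and temperature are managed, though not necessarily optimal. Place L below the appreciable decline for the more damaging solute, and confirm it with the whole glycerol procedure.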